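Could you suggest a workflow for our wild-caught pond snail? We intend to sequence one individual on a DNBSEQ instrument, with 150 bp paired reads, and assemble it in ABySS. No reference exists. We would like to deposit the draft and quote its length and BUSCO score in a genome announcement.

Build drafts at several k values, and screen each for length stability and heterozygosity before depositing one. Sum the sequences of at least 200 bp, then those of at least 1 kb. Next, align your reads to each draft with BWA-MEM and obtain SNPs per base with BCFtools. Your benchmark for that rate is GenomeScope's estimate from the unassembled reads, so you need no reference.

The reason comes from Illumina assemblies of a heterozygous nematode, *Halicephalobus mephisto*. When Platanus or SOAPdenovo2 shatters that genome, the total overshoots by some 50%, mainly through sub-kilobase fragments, while part of the genome is left out. BUSCO completeness drops without disclosing the overshoot, and trimming at 1 kb leaves a draft that is too short and has lost more genes. Whether a snail, DNBSEQ reads or ABySS will behave alike is unsettled, but this screen is the place to begin.

Where the second sum is much smaller and the SNP rate falls well short, set that draft aside. If every k gives that result, change assemblers before you deposit.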